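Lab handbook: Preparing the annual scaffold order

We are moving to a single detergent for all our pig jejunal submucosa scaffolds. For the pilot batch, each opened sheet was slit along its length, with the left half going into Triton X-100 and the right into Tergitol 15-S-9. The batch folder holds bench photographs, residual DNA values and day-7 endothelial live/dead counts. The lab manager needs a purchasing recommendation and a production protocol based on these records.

Such counts reflect both detergent and tissue. Lengthwise slitting can separate smooth from wrinkled submucosa, and smooth tissue's viability advantage can reach tens of percentage points, reversing a ranking.

1. Inspect the photographs, because DNA, collagen and histology can match across regions.
2. If detergent coincides with region, hold the order, because the counts support no ranking.
3. Repeat with both detergents randomized within each pig's two regions, so comparisons involve equivalent tissue.
4. Choose from day-7 differences within regions, using pigs as independent replicates.
5. Measure your own regional gap, because existing evidence is limited.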